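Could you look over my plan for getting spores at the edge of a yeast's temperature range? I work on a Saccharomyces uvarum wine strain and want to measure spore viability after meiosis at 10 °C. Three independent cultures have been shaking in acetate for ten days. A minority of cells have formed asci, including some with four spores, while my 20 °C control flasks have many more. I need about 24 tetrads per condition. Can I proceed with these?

Keep your liquid cultures and dissect from them. Switching to acetate agar helps near a strain's hot limit, where flasks can nearly fail. Your 10 °C treatment is at the cold end, where the limited evidence favors liquid.

Count at least 200 cells twice per flask, and divide 24 by the four-spored fraction to estimate how many cells you must search. Within three days, lightly digest the ascus walls and dissect onto YPD, sampling every replicate. Germinate both groups at 25 °C and report colonies divided by spores dissected, noting that incomplete asci are excluded.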